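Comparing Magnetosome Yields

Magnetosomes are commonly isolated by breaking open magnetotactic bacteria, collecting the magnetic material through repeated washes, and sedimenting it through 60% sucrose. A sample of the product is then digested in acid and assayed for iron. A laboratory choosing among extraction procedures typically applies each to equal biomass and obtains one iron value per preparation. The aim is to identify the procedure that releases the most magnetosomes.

The highest value may belong to the least effective procedure. Unlysed cells are magnetic and can persist throughout purification, and magnetite may account for just 25–45% of their iron. Consequently, 90% lysis can overstate free magnetosomes by approximately 25–45%, whereas 99% lysis adds only a few percent.

Determine lysis for every batch by counting cells before and after disruption with a permeant DNA stain. Examine the product by low-magnification electron microscopy, and repeat disruption and purification if cells remain. These percentages are mass-balance estimates, so test suspected carryover by comparing iron in redisrupted and untreated aliquots after washing both.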